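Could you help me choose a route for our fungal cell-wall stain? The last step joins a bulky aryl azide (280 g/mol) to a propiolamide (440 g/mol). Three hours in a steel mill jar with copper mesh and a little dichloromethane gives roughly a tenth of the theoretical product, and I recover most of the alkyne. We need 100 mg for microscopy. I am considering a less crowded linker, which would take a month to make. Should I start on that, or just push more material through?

Hold off on both. Each choice assumes that your present yield is all the mesh can give, and two simple changes could increase it severalfold. Add sodium ascorbate, and mill for 6–8 h. A reducing agent sounds wrong for copper metal, but it can approximately triple what forms in the first few hours, and the extra time may then double the amount or better. Release of Cu(I) from surface oxides is a plausible but unconfirmed explanation.

First, establish that your azide withstands heating and impact. It must be free of sodium azide, which forms explosive products on contact with copper or dichloromethane.

Next, rinse your mesh in 1 M HCl, then water, then acetone. Once it is dry, cut it into 5 mm squares. Into a 1.5 mL steel jar with five 3 mm balls, weigh 11.0 mg of alkyne (0.025 mmol), 10.5 mg of azide, 5.0 mg of sodium ascorbate and 88 mg of mesh. Pipette in 26 µL of dichloromethane. Fill the opposite jar identically, leaving out the ascorbate.

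Mill at 30 Hz and quantify each reaction against an internal NMR standard at 3, 6 and 8 h. Carry on if the last reading is still rising. Check whether the mesh looks etched, which hints at activation, but let the NMR decide. Then flush the jars with dichloromethane, wash each extract with 1 M HCl, water and brine, and isolate by chromatography.

Experience with this recipe is limited to a couple of azides on a milligram scale, so repeat your better run before relying on it. Your theoretical yield is 18 mg per jar. If you isolate around 70%, eight jars will supply your 100 mg and you can keep the linker. Bigger batches are untested and need stepwise increases, a larger shielded jar and another time course. Spend the month on redesign only if conversion plateaus too low with ascorbate present.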